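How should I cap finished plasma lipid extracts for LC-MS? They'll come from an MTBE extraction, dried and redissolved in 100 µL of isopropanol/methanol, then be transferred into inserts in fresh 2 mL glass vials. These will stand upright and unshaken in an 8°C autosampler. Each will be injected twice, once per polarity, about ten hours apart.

Best answer. Piercing a faced seal more than once can uncover its backing, but substantial leaching requires solvent to wash over the damage. Automated extraction provides that: vortexed MTBE reaches silicone through cracked PTFE and picks up intense polysiloxane contamination. There, plain PTFE discs lower the peaks more than a hundredfold, and a conical side-port needle keeps the discs from being cored.

Your liquid will sit still at the bottom of an insert, well clear of the puncture. These are ordinary injection vials, for which PTFE/silicone septa are suitable. Fit those and use the autosampler's normal needle. They will reseal after the first injection and limit evaporation until the second.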